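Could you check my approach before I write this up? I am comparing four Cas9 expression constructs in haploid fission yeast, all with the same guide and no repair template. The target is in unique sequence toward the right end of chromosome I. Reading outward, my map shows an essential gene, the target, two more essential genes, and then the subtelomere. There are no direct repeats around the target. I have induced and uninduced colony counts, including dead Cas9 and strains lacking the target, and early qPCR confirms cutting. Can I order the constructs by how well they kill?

Yes, you can use killing to order them. The thing to check for a target toward a chromosome end is whether everything beyond it is dispensable. When it is, cells may lose that fragment, degrade inward to a repeat, and acquire a new end by recombination, so even efficient cutting leaves them alive. Your map puts two essential genes between the target and the telomere. A cell that discarded that fragment would die, so this escape is closed.

Proceed with the counts you have.

1. Convert the counts to colony-forming units per milliliter, and divide the induced value by the uninduced value for each culture.
2. Divide the result by the corresponding ratio for the same construct in the strain lacking the target. This separates killing at your site from the general burden of expressing Cas9.
3. Check that dead Cas9 scores close to one.
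4. Put the construct with the lowest normalized survival first, and show the spread among replicates.

Should the best constructs all leave almost no colonies, use a briefer induction to separate them.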